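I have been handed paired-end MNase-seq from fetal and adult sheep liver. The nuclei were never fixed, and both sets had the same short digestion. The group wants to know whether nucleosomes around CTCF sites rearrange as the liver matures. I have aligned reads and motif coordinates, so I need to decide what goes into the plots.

Ordinarily I would keep 130–200 bp, but bound CTCF sites can yield 122–137 bp fragments, so I might count factor as nucleosome. I'll profile the flanks with 162–188 bp, since gentle digestion leaves linker attached, skip the 147 bp class, and follow 122–137 bp separately. Labs report mixed results, so I'll check my cutoffs by plotting length against distance from the motif. Central fragments could also be fragile nucleosomes. Before naming them or claiming CTCF loss, I need H3 ChIP after light and heavier digestion, plus CTCF ChIP at both ages.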